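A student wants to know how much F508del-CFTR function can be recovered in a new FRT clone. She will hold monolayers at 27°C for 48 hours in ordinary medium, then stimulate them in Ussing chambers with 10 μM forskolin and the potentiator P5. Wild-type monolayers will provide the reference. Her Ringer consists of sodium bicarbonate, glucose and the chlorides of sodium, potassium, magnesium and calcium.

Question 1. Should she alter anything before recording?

She should go ahead with the Ringer she has. It is adequate for both temperature-rescued F508del-CFTR and wild-type CFTR in FRT cells under this strong stimulation.

Question 2. When would the same solution give a misleading impression of rescue, and why is her case different?

It contains no phosphate, which matters when a corrector drug does the rescuing. Lumacaftor-treated cells yield some 2.5- to 4-fold less stimulated current without phosphate, with no detectable loss in the wild-type reference. Her cells are rescued by two days of cooling alone, and with forskolin plus P5 they do not need the addition.

Question 3. How should she obtain and interpret her result?

She should include mutant monolayers kept at 37°C, let each stimulated current level off, and measure how much CFTRinh-172 removes. Dividing each mutant group's mean by the wild-type mean and multiplying by 100 gives percent of wild-type. She should report the gain over the 37°C group, with her recording conditions, as the clone's temperature rescue.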